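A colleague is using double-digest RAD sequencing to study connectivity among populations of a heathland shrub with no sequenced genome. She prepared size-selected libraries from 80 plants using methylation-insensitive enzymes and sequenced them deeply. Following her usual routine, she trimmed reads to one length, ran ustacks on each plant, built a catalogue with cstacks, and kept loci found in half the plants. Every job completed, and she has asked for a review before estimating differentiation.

Successful completion does not show that the catalogue is complete. These RAD tags undergo the same merge as genotyping-by-sequencing tags, where cstacks can silently shed most shared loci, especially well-covered ones.

I recommend rebuilding it. She should gather all consensus sequences, uniquely named by plant, into a FASTQ with uniform high scores. Running `ustacks -m 1 -M 2 -N 4` on this lets each record count as a locus. After selecting clusters with at least 40 distinct plants, she should use all-against-all blastn to leave one tag per group at 98% identity or more. Without that reduction, alleles compete as references and their SNPs go uncalled. Her enzymes also make a repeat screen necessary. She can then map with Bowtie 2 and genotype with GATK at a minimum of about eight reads.

The gain is uncertain, as support is limited to a few plant datasets and older versions. Her existing catalogue provides the test: with comparable settings, nearly all its shared tags should return, alongside any it missed.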